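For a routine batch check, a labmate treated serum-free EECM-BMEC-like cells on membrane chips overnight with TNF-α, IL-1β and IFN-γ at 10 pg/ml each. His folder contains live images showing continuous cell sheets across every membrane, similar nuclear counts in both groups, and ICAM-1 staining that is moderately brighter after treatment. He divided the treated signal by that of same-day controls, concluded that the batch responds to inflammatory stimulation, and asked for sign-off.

His conclusion stands. This cytokine combination becomes misleading in these cells at higher doses, with most barriers failing around 25 pg/ml each and cells disappearing at 50 to 100 pg/ml, well below customary ng/ml treatments. Staining would then describe an injured, incomplete layer. He used 10 pg/ml, a suitable activating dose, and his images and counts already show that the cells remain in place. Normalizing to same-day controls is therefore the right analysis, and the brighter ICAM-1 can be read as activation. Sign off the batch and continue as planned.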